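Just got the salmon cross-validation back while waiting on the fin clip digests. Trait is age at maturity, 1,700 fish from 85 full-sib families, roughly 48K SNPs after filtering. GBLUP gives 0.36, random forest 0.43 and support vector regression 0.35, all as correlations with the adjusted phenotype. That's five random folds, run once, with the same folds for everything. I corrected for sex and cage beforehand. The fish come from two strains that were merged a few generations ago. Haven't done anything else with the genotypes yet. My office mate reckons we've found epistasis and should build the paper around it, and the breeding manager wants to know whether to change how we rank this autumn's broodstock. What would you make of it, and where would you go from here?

My bet is a major locus, which a forest picks up and GBLUP overshrinks. When few loci carry most of the genetic variance, a forest can win on a purely additive trait, so its lead doesn't establish epistasis. In Atlantic salmon, vgll3 on chromosome 25 is the obvious candidate, followed by six6 on chromosome 9. Support vector regression gaining nothing also weakens the case for epistasis.

Run a mixed-model GWAS with ancestry PCs, then add the top markers to GBLUP as fixed effects, selecting them within training folds. Include dominance by sex, which is known at vgll3 and survives your sex correction. If that closes the gap, you don't need epistasis.

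Repeat the cross-validation about ten times, and also hold out whole families, since 0.07 from one split could be partly noise or strain structure.

Keep the current broodstock ranking for now, and switch to GBLUP plus the major locus if it wins consistently.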